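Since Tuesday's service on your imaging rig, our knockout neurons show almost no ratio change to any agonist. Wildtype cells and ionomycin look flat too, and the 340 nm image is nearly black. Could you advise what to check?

The likeliest cause is that 340 nm light is no longer reaching the sample after the service, which would flatten every Fura-2 response regardless of genotype.

1. Check that the 340 filter is seated in the slot the software expects, and that wavelength, shutter and exposure settings weren't reset.
2. Look for a swapped objective, dichroic or light guide, or an added UV-blocking filter. Many optics pass 380 nm but little 340 nm.
3. If the lamp was changed, have its type and alignment checked.

To confirm, image Fura-2 free acid in saturating calcium, where 340 should be bright. If both channels are dim, suspect the lamp or shared optics. If 340 stays dark, request a return visit with output measured at the objective. Meanwhile, Fluo-4 with a FITC filter set can keep you imaging.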